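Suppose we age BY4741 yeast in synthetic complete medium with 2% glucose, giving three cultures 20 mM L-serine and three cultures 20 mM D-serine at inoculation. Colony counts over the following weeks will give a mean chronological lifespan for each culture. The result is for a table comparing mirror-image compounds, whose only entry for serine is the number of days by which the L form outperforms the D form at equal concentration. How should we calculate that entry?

The lifespan of a supplemented culture is the lifespan it would have had untreated plus whatever change the supplement causes. Call the untreated mean U, and call the changes caused by L-serine and D-serine a and b. We assume that both groups share the same U, which is why they should be aged in one batch. Their means are then:

L = U + a

D = U + b

Subtracting gives L − D = a − b.

This difference equals the total benefit of L-serine, a, only when b is zero. In this strain and medium, that is true at 5 mM, but at 10–30 mM D-serine extends lifespan itself. Anyone seeking a at 20 mM would therefore come up short by b, and would need untreated cultures to obtain L − U.

The table, however, asks only how far one isomer outperforms the other. That quantity is a − b, exactly what the subtraction delivers, however large b may be. Keep the six cultures as planned, and enter L − D with its confidence interval.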